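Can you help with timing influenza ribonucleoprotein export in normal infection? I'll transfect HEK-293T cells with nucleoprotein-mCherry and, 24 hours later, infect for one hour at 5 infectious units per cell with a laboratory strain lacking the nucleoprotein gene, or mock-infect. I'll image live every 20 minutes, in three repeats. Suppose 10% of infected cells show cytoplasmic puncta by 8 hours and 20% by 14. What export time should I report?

At 5 infectious units per cell, about 99% of cells should be infected, so delivery of virus is unlikely to explain so few responders. In normal infection, ribonucleoprotein export generally begins at roughly 3 to 5 hours and is widespread by 6 to 8. Here, only a tenth of cells show puncta at 8 hours, and four fifths still show none at 14, longer than a typical replication cycle. The 20-minute imaging interval is far too short to account for that gap.

The supply of working nucleoprotein is the main concern. Each incoming genome carries roughly 500 untagged molecules, or a few thousand per cell at this dose. Thousands of new segments, each needing several dozen copies, require hundreds of thousands or more. Because the virus cannot make nucleoprotein, essentially all of this must come from the fusion. Every subunit then carries a 27 kDa tag on a 56 kDa protein that must pack closely, bind RNA and support the polymerase. Even a modest defect compounds over successive rounds of replication, delaying the M1 and nuclear export protein production needed for export. Supply is also set by a plasmid expressed 24 hours early, without the normal infection-driven rise.

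Detection adds uncertainty. A large pre-existing fluorescent pool can hide small complexes, while visible puncta may represent later clustering on recycling endosomes. Mock infection controls for spontaneous aggregates, but cannot show that the fusion supports normal kinetics.

No export time for normal infection should be reported from these figures. They most likely reflect delayed, inefficient infection in the reporter system, and even a median is undefined because 50% is never reached. Report only that 10% of cells showed puncta by 8 hours and 20% by 14 under these conditions. For normal timing, fix untransfected cells hourly from about 2 to 10 hours after infection with the parental laboratory strain, and score cytoplasmic nucleoprotein by immunofluorescence, ideally with viral RNA FISH.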